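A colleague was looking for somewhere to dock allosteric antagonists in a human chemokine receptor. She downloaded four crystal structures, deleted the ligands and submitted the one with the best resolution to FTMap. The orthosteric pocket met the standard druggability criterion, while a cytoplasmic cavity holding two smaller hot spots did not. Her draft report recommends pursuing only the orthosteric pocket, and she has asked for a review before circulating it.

Most people would start as she did, by looking for 16 probe clusters. That benchmark belongs to soluble proteins, however, and in GPCRs it can discard over a third of real interior allosteric sites. Potent ligands can bind where the main hot spot holds only 7 to 13 clusters, probably because orthosteric and lipid sites absorb much of a limited supply. The most important revision is to judge the cavity by its rank within each structure.

She should cut all four structures down to the seven-helix domain and rebuild missing side chains, so that probes are not lost to fusion partners or artificial holes. Each should then go through both FTMap, which ranks single hot spots by cluster count, and FTSite, which groups neighbors and ranks by probe-protein contacts.

A pocket stays if it contains FTMap hot spot 0, 1 or 2, or matches one of FTSite's top three sites. If her cavity fails, she should check whether its two hot spots have centers within about 5 Å. If so, she should add their counts and keep the cavity if the total ranks in the top three, noting that only individual examples support such pooling.

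Passing in one structure is enough, since conformation can change a count twofold. Counts can order the shortlist, but no lower cutoff has been validated. Overlaying the crystallographic ligands and lipids will then show which leading sites are orthosteric or lipid sites.

As a control, she should process related receptors with known modulators, scoring a hit when a hot spot lies within 5 Å of the deleted ligand. Misses would justify a wider rank limit for the family.

Her report should say that passing does not prove potent binding and that the false-positive rate is unknown. Structures solved without a modulator may reveal fewer sites, and this mapping cannot exclude binding at the membrane interface.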